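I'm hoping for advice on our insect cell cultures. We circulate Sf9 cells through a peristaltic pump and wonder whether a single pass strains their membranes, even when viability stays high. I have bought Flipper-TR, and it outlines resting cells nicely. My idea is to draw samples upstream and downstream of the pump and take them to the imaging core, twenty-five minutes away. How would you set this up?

Any rise could disappear on the way to the core, so fix the samples beside the pump. A lifetime increase can remain readable when already stained cells are fixed before they recover.

1. Incubate a small live batch with 1 µM probe for 40 minutes before pumping. The standard temperature is 37 °C, which stresses Sf9 cells, so use their culture temperature and confirm labelling.
2. Sample upstream, immediately downstream, and after ten minutes of rest. Have fixative waiting in the downstream tube, because that delay matters most.
3. Use 4% paraformaldehyde for 15 minutes at room temperature throughout, followed by two rinses.
4. Treat an osmotic pair likewise, using buffer matched to your medium and the same buffer diluted by half. Fix while the diluted sample is swollen.
5. Image cell equators on poly-L-lysine glass after equal delays that day. From a biexponential fit, compare the lifetime contributing most photons.

I know of no validation in insect cells, so run the osmotic pair first. Unless the swollen cells read higher, an unchanged downstream sample cannot clear the pump. Describe any shift as relative and consistent with altered tension.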